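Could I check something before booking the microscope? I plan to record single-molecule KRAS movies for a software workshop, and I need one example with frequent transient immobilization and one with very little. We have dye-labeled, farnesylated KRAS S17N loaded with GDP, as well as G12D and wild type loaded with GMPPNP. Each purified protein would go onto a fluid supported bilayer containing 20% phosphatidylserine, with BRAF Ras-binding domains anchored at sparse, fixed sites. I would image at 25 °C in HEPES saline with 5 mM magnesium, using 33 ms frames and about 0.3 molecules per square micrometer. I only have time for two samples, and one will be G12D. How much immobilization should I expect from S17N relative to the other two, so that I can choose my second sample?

Specific immobilization should reflect the balance between capture by the fixed BRAF domains and release from them. Capture requires the active switch conformation, which GMPPNP supports in both G12D and wild type. GDP-loaded S17N should bind far more weakly.

S17N is a dominant negative, which might suggest trapping, and in cells it can be held in complexes with exchange factors, though results differ between labs on whether this increases its immobilization. This bilayer contains none, so that route is unavailable. Its weakened nucleotide and magnesium binding could permit nucleotide loss, but no free GTP is supplied to activate it, and 5 mM magnesium at 25 °C favors retaining GDP.

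Phosphatidylserine attracts the polybasic KRAS tail, but that tail is shared by all three proteins, and binding to fluid lipids preserves lateral motion. At 0.3 molecules per square micrometer, clustering is unlikely. Saturation of the sparse anchors could cap the immobile fraction of active KRAS, but could not reverse the ranking.

Wild type might seem another quiet candidate, but its cellular difference from G12D depends largely on GTP hydrolysis, which GMPPNP prevents. Both should therefore pause, with modest differences in affinity. Ras-effector encounters lasting roughly a tenth of a second to a second would span several to tens of 33 ms frames, so the contrast should be visible, whereas weak GDP-state encounters should mostly go undetected.

The second sample should be S17N with GDP. It should show mostly free diffusion, with occasional background stops at bilayer defects and much less transient immobilization than either G12D or wild type. Confidence in that ranking is high, although the fold difference depends on anchor density and background sticking and cannot be predicted from these details.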